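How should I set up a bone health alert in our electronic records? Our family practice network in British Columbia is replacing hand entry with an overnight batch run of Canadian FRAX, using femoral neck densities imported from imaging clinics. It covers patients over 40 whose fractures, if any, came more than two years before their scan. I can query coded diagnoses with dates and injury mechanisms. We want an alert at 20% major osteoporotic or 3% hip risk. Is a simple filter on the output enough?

Most people would map any fracture history to "yes" and filter the output, but that discards site and number. Canadian FRAX underpredicts after multiple or clinical vertebral fractures, even with density supplied, so some high-risk patients would never trigger your alert.

Put a short calculation between the batch run and the filter. Count clinically diagnosed low-trauma fractures, ignoring skull, neck, hand, ankle and foot codes. Merge repeat visits for the same injury. Then stop at the first rule that fits:

1. For a count of at least two, use major × 1.3 and hip × 1.7.
2. For one clinical vertebral fracture, use major × 1.3 and the original hip value.
3. For anything else, including a solitary hip fracture, pass both values through.

As a test case, a patient with old humerus and rib fractures scoring 13% and 1.9% should return 16.9% and 3.2%, firing the hip alert.

Keep the raw values visible, because support for these factors is internal only and comes mostly from women. Don't extend them to records lacking density or to symptomless vertebral findings on imaging.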